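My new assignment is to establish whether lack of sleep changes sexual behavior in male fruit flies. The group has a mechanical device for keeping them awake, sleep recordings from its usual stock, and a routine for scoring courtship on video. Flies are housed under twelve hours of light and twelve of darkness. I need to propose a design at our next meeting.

Most people would shake the flies through the dark period, ZT12 to ZT0, and test at dawn. I would probably see nearly normal courtship and be tempted to dismiss sleep. Yet a deficit appears when those twelve hours run from ZT16 to ZT4, and it becomes severe with sixteen. Dawn arousal might hide moderate sleepiness, though that idea is untested.

I'll propose three groups of about 24 males. One stays undisturbed. One is shaken 15 seconds each minute over ZT12-ZT4. The last is shaken 30 seconds each minute over ZT20-ZT4. All get a ten-minute assay half an hour after ZT4.

That last group answers the objection that I have merely battered the flies. Half the window at twice the rate gives identical total shaking, with no extra recovery time. If they court far more than the sixteen-hour males, I can point to extended sleep loss.

I'll also record walking and check rebound in parallel flies. Since these timings have not been widely verified, I'll try them on our stock first.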